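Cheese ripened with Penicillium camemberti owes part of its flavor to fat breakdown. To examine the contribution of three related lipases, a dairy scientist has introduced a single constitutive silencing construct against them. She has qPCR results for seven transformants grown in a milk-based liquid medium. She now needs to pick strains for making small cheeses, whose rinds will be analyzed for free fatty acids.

Picking the best lines from liquid culture assumes that knockdown stays constant, which it may not. At steady state, RNA level equals synthesis rate times lifetime. Hence, relative to wild type,

expression ratio = synthesis ratio × lifetime ratio.

RNAi shortens lifetime, but either ratio may change with the environment, differently for each gene. Their product could exceed one on cheese. Therefore, measure every lipase transcript in rind, against wild-type rind of equal age, and select strains with all three reduced there. Evidence outside pathogens is thin, so compare rind with liquid to check.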